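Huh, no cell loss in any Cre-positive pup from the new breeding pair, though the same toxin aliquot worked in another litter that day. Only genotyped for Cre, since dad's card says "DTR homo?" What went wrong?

Dad probably isn't homozygous, and he may not carry DTR at all. Cre alone won't make cells sensitive to toxin, and the other litter clears your aliquot. A heterozygous father should still pass DTR to about half the pups, so the more Cre-positive pups you tested, the likelier he's wild type.

Genotype him and any saved pup tissue for both the DTR and wild-type alleles, with a known carrier as a control. If the pups lack DTR, that's your answer. Replace him with a confirmed homozygote, or, if he's heterozygous, keep him and type every pup for both genes. Check any siblings you're breeding from, and correct the card.

If the pups do have both Cre and DTR, stain for the receptor and confirm that mom is from the right driver line, since a generic Cre PCR won't distinguish lines. If the receptor is there, review that litter's dose and whether the injections leaked.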